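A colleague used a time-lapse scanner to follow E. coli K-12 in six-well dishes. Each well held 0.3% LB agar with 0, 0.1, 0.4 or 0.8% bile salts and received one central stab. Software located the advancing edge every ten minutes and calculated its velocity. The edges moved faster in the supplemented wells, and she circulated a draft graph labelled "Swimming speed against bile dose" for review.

Relabel the graph as spreading rate, and measure swimming directly in liquid. Frequent scanning cannot distinguish faster cells from reduced resistance, and bile salts can weaken 0.3% agar even at her lowest dose.

She should grow cultures at each dose, film them in that same broth, and score the proportion moving and path length per second. Any claim about swimming should rest mainly on those measurements.

To interpret the scans, she should prepare wells spanning 0.30% to 0.45% agar, with and without bile. In uninoculated duplicates at scanning temperature, she can record how deeply identical beads settle over a set interval, then plot edge velocity against that depth. One shared curve means softening could account for the result. Separation at similar firmness supports a cellular response, especially if growth is similar and the films agree. No ready correction exists, because softening has only been described qualitatively for one preparation.

Scanning washed, pre-exposed cells beside untreated cells in bile-free wells would also remove the gel difference. However, cells may recover quickly, so equal velocities there would leave the question open.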